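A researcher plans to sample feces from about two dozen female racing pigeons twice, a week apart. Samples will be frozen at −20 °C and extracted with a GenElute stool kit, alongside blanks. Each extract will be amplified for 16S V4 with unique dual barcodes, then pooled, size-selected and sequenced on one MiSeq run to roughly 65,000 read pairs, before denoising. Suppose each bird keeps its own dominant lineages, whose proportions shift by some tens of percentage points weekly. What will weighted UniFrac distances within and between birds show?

Weighted UniFrac measures how much relative abundance must be moved along the phylogenetic tree, and how far, to turn one community into another. It is therefore driven by abundant lineages. Two samples from one bird share those lineages and differ in their proportions, whereas samples from different birds also differ in which branches carry most of the reads.

Could random variation from PCR and sequencing account for much of these distances? With tens of thousands of reads, sampling error on a dominant lineage is well under one percentage point, and amplification typically adds roughly a few points. That is small beside shifts of tens of points. All samples also share one extraction method and one run, so this noise adds only a small baseline to both comparisons.

Within-bird distances will be clearly above zero, reflecting real weekly change, but smaller on average than between-bird distances. The distributions may overlap where a bird shifts strongly or two birds carry closely related lineages, but each pigeon will generally resemble itself more than it resembles the others.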